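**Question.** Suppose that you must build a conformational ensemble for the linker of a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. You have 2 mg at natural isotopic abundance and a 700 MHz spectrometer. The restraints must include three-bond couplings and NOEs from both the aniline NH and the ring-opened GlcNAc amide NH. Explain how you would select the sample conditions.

**Model answer.** The task requires a compromise between two rates, neither of which is given for this molecule. Estimates taken from elsewhere pull a prediction toward the systems that supplied them. In physiology, for instance, the rate of forearm oxygen loss on one kind of optical instrument can greatly overstate that on another, possibly because they handle light scattering differently.

Here the imported estimates would be generic exchange constants. They place the compromise at pH 7.5 to 8 and rule out the amide above 9, so a screen based on them would omit the best conditions and could lose restraints.

The reported optimum is actually pH 9.4, where the amide remains usable. As this is a finding for one compound and may vary with buffer and temperature, I would treat it as the leading candidate. Using 95% H2O and 5% D2O, I would record 1D spectra from pH 6 to about 10 at the NOESY temperature, most densely above 8.5, and select the pH that favours the weaker linker NH. I would then assign proton and carbon shifts at that pH and at 6, requiring close agreement before applying the ensemble near neutrality.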